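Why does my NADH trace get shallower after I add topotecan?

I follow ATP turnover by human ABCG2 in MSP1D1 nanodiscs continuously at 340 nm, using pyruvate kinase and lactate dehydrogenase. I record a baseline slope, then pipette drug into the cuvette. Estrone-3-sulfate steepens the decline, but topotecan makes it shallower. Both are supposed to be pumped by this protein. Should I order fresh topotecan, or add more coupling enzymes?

Probably neither, because those are the expected directions in nanodiscs.

Your slope averages over two populations: v ≈ (1 − f) × v_empty + f × v_loaded, with f the share cycling with drug. A substrate stimulates only when its cycle beats the empty one. Empty ABCG2 is slow in liposomes, so both your compounds stimulate there. In discs it is fast enough that loading topotecan costs time, probably because the larger molecule delays closure of the ATP-binding domains. Your estrone-3-sulfate trace already shows that both the transporter and the coupling system can go faster than baseline.

Here is how to confirm it.

1. Check the readout by adding ADP to the coupling mixture without ABCG2, with and without topotecan. The drug absorbs near 340 nm, so make sure total absorbance stays in the linear range.
2. From one disc preparation, run separate cuvettes with solvent, topotecan, estrone-3-sulfate and Ko143. Start at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 50 µM substrate, keeping solvent equal.
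3. Convert the blank-corrected slopes to ATP per transporter per second, counting one NADH per ATP.
4. Titrate topotecan to establish how far the rate falls, and confirm the direction with newly assembled discs.
5. Test the same drug stock on proteoliposomes, where it should stimulate. Compare absolute rates too, since the slowed discs may still outpace the stimulated vesicles.
6. If you want to claim transport, measure ATP-dependent topotecan accumulation in vesicles. Neither NADH consumption nor competition with another substrate demonstrates it.

Do take the repeat seriously. This reversal has little independent replication behind it, the closure explanation is inferred from structures, and sterol composition could matter alongside the scaffold.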